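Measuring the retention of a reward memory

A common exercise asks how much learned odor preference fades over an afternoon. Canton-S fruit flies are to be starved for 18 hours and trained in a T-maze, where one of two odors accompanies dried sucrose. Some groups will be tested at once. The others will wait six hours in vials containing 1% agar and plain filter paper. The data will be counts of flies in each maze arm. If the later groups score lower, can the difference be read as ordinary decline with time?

Yes, it can. Before interpreting a retention score, consider what the animals met while they waited. In hungry Canton-S flies, a few minutes of sucrose alone in an odor-free agar vial reduces, and sometimes abolishes, approach to an odor previously paired with sucrose. Sugared holding vials would therefore mix that loss with the effect of time. Here the vials contain only agar and plain paper. The flies never meet sucrose after training, so the standard procedure applies.

Train and test in the maze at 23°C and 60% humidity. At each time point, let the flies choose between the two odors, testing each group only once. Subtract the number choosing the unrewarded odor from the number choosing the rewarded odor, and divide by the total. Average two groups trained with opposite odors rewarded, which offsets any innate preference, and count that average as one replicate. Aim for ten replicates per time point.

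Report the difference between the immediate and six-hour means as the decline in memory performance over that interval.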